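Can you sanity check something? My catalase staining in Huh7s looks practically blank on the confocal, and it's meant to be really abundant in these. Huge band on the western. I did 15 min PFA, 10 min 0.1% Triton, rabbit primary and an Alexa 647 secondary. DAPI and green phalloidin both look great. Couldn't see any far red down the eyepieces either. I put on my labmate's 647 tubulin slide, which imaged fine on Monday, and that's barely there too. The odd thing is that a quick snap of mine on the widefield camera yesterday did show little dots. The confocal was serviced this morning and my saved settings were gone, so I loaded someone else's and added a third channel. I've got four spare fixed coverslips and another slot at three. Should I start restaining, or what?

Don't restain yet. Your labmate's good slide failed too, and the widefield dots are what peroxisomal catalase should look like, so the confocal's far-red channel is the likely problem. Seeing nothing down the eyepieces is normal for Alexa 647.

My bet is the channel you added. Open your labmate's Monday file and use Reuse or Apply Settings. Otherwise, check that the 633 or 640 nm laser is on, the dichroic includes that line, and detection covers roughly 650 to 720 nm. Start with a pinhole of 1 Airy unit, a few percent laser and 600 to 750 V if it's a PMT. Test on the tubulin slide to avoid bleaching yours.

If Monday's settings also give almost nothing, suspect that the laser was left disabled or misaligned after the service. Scan with only that line and the transmitted light detector: a missing or very weak image suggests the light isn't reaching the sample. Message the facility manager now, while the engineer may still be reachable.

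If it isn't fixed by three, use the widefield, which should do well for peroxisomes in flat Huh7s. Keep the spares in PBS at 4°C, and revisit the staining only if tubulin comes back bright while yours stays blank.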